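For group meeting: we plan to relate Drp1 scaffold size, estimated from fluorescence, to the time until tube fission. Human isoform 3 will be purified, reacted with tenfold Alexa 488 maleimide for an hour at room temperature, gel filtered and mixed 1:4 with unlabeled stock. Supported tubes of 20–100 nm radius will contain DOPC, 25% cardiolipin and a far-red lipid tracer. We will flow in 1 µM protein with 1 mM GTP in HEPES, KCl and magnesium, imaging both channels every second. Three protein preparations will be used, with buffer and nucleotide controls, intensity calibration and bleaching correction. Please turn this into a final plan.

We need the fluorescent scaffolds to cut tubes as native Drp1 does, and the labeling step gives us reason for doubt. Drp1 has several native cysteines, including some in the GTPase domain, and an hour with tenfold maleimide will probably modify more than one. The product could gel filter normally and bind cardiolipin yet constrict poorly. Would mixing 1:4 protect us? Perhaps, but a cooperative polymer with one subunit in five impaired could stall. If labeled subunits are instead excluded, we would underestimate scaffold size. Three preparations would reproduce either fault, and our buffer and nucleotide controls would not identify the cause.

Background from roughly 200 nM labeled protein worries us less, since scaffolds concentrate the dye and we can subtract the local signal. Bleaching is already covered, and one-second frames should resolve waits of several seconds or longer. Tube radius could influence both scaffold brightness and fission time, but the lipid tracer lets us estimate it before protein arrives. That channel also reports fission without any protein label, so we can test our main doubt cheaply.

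Which sample would fail that test if the labeled protein were inactive? The mixture might well pass, because it still holds 0.8 µM unlabeled Drp1, and a few labeled passengers could mark the cut sites. We need to test the probe alone. Damage is not certain, and labeling outcomes can differ between labs, so our own material has to decide.

Before the main series, we will compare each undiluted labeled preparation with unlabeled Drp1 at 1 µM in two ways. We will measure GTP hydrolysis with and without cardiolipin liposomes, comparing both absolute rates and stimulation, and we will check membrane binding. If either is substantially impaired, we will move to gentler labeling or a monomeric GFP fusion, which must pass the same tests alone.

With a probe that passes, we will image all three preparations as planned. We will relate calibrated intensity at a fixed early scaffold age to the remaining time until fission, accounting for radius and keeping uncut scaffolds as censored observations.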